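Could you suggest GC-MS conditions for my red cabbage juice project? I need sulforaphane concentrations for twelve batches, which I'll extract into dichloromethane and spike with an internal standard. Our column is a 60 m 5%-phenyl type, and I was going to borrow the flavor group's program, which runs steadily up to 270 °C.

Hold the oven at 150 °C until sulforaphane has completely eluted. Get there from 70 °C at 10 °C/min and allow 60 minutes, extending if necessary. On a continuous climb, sulforaphane decomposes inside the column to 3-butenyl isothiocyanate, costing signal and leaving a broad hump before the peak. Cooling the inlet and transfer line won't prevent that. The evidence comes from standards on one instrument, so the size of the loss in juice extracts is unsettled. Run your batches and calibrants with the hold, a 225 °C inlet and a 20:1 split.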